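Mix something that changes with something that doesn't, and the change looks smaller than it is. Two things I've been reading make this point.

One concerns feeling that both your visible hand and a rubber one belong to you when they are stroked together. Swap in a wrong-sided rubber hand and ownership drops, while the doubled touch seems to survive. An average of the two ratings can miss the drop.

The other concerns a drug that releases carbon monoxide. It can benefit mice with no detectable increase of gas in the target organ. The explanation is probably that the assay includes a large, fluctuating natural pool, which swamps the brief addition.

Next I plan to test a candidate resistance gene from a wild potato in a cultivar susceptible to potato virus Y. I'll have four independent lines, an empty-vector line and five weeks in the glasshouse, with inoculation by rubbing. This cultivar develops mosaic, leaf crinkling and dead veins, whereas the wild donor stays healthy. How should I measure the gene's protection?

With three symptoms, I could easily build the same kind of mixture. Any that the gene relieves would be my ownership rating or added gas, and any that persists would be my touch rating or natural pool. One severity index could then persuade me that a useful gene does almost nothing.

In Arabidopsis with a geminivirus, one transferred gene can suppress yellowing and shrink viral load tenfold or more while scarcely touching curling. For potato I can only suspect a split, and plotting the symptoms individually should settle it. Luckily they are easier to distinguish than two sources of one gas.

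So I'll score mosaic, crinkling and vein death separately each week, from 1 to 5, on ten coded plants per line against their mocks. I'll measure viral RNA by RT-qPCR and compare everything with the empty-vector line. If independent lines repeatedly have less virus and less of any one symptom, I'll report resistance, describing whatever remains as incomplete protection.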